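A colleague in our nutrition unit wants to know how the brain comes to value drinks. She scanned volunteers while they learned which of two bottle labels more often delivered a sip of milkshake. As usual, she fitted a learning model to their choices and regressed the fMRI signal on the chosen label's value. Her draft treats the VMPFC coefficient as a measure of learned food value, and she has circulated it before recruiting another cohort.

Each of these scans comes from someone who both expects a milkshake and believes, more or less firmly, that they picked the right label. Learning strengthens the two together, and VMPFC activity correlates with both. Her coefficient may therefore partly reflect confidence, which she never measured and cannot reconstruct from accuracy or response times. The draft should say so.

The next cohort should rate, after each choice and before any sip, the probability that they chose the better label, from 50% to 100%. She should check that her learning model reproduces the learning curves, since poor value estimates would favour confidence. She should then z-score value and confidence within participant and run, making their coefficients comparable, and attach both to one cue regressor with serial orthogonalisation disabled. Within an independent VMPFC mask, each coefficient needs a test against zero, followed by a paired t-test between them.

She can claim food value coding beyond confidence only if value persists. Its disappearance would not exclude a value signal, particularly if the predictors correlate strongly, so she should report that correlation too.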